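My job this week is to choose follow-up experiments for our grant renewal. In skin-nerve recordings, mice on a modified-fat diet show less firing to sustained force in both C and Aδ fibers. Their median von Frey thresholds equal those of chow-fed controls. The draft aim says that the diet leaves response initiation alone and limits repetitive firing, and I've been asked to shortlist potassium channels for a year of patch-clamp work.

The whole shortlist depends on threshold being unchanged, and our only support comes from filaments. Their forces jump by about 1.5- to 2.5-fold, with each fiber assigned the next one up. A 50% rise could sit inside one gap, and it would cost spikes during the steps too. We could spend a year on repetitive firing when the fibers have simply become harder to activate.

Before picking channels, I need these measurements.

1. I'll position a feedback-controlled probe where each receptive field is most sensitive and ramp the force continuously, initially from 0 to 100 mN over 10 seconds. Pilots will tell me whether to change the range or slow down. Both diets then get an identical tip and rate.

2. I'll log the measured force when the first evoked spike occurs. This is the number that decides the aim. I can cross-check it as ramp rate × (latency − conduction delay). Fibers that stay silent go down as above the maximum.

3. I'll collect firing separately, with 10-second holds spanning 2 to 150 mN.

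4. I'll decide beforehand what shift matters, then calculate the threshold ratio and confidence interval for C and Aδ fibers separately. A wide interval leaves the question open.

5. I'll see whether fewer diet-group fibers respond to the lightest holds, and replot firing against force minus individual threshold.

If threshold rises and the curves converge, the aim should address what sets threshold. If the interval excludes a meaningful shift and the slope stays lower, the repetitive-firing shortlist is reasonable. I may find both effects.

Support for the ramp's greater sensitivity is indirect, so I'll take filament readings from the same units to check. I won't merge them, given the different contact areas and loading rates. Any rapidly adapting units may respond poorly to slow loading. Until then, our draft should call the threshold effect unresolved.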